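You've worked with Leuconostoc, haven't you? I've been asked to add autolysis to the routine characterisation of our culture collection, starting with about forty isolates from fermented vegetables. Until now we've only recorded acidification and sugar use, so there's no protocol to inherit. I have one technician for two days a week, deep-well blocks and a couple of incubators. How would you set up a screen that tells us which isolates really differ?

I haven't worked at the bench, but I would screen by OD loss in buffer.

1. Grow isolates in 1 mL MRS in deep-well blocks at 25 to 30°C, timing the inoculum for early stationary phase. Avoid sucrose, because dextran hinders pelleting.
2. Wash once and resuspend in 50 mM potassium phosphate, pH 6.5, to OD600 about 0.6.
3. Incubate sealed at 30°C, mixing and reading at 0, 4 and 24 hours to fit two consecutive days. If most barely lyse, check whether 37°C separates a few isolates better before trying Triton X-100, which may mask differences by permeabilising membranes.
4. Repeat in three separate weeks with shuffled positions, blanks and the same two reference isolates.

Compare percentage OD loss by ANOVA with week as a block, and report high, medium and low groups. Confirm the extremes by LDH release, and retest promising isolates in your fermentation brine, where rankings may change.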